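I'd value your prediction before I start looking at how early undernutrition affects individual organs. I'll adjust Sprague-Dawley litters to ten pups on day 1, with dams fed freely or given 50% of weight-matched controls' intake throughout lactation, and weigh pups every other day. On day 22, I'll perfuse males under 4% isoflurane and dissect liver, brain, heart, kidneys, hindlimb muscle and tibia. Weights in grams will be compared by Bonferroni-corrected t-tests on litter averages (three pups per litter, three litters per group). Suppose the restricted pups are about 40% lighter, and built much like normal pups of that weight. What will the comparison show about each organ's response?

The key is your supposition that restricted pups are built like normal pups of the same weight. Each organ will then weigh about what body size predicts, so comparing grams will largely rediscover that the animals are smaller. With a 40% body weight deficit, this accounts for essentially the whole effect.

Dividing by body weight would not fully solve that, because organs do not grow in proportion. Your restricted pups will resemble normal pups roughly a week younger, which already have most of their weaning brain weight. Their brains will therefore look relatively large, and their livers possibly relatively small, without any departure from normal scaling.

Significance could also suggest false selectivity. Three litters per group give four degrees of freedom, and correction for six organs requires a difference of about four between-litter standard deviations. Large deficits will probably clear that, but a smaller or noisier one may not, which would not mean that organ was protected.

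Expect all six to be lighter: as rough estimates, liver and muscle by 40–50%, heart and kidneys by 35–40%, tibia by 30–40% and brain by 10–20%. Most differences should be significant, but they will show general growth retardation and cannot establish organ-specific responses. Report the grams, then compare each organ with its normal relationship to body weight, ideally using additional, younger control pups that overlap the restricted weights. Under your supposition, that comparison will show little or no organ-specific effect.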